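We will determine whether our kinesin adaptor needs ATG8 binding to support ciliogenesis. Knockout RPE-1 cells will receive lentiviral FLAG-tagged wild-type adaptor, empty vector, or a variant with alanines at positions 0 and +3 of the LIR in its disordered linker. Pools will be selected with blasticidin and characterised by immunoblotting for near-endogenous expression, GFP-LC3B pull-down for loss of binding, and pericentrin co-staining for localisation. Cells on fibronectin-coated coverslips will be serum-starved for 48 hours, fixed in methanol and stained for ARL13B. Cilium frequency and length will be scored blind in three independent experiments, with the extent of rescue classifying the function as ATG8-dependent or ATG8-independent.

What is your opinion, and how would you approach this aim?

The rescue experiment can classify the function only if the two alanines remove ATG8 binding and spare the adaptor's other interactions.

Several possible problems are already contained. Substitutions in a disordered linker are unlikely to unfold the protein, and immunoblotting and pericentrin staining would reveal major degradation or mislocalisation. Serum starvation induces autophagy as well as ciliation, but all pools receive it. Methanol can extract some membrane-associated signal, yet wild-type rescue will show whether ARL13B staining is adequate.

Less secure is what the variant binds once LC3B is unavailable to it. The ATG8 family also includes the GABARAP proteins, which many LIRs prefer, and GABARAP itself occurs around the centrosome. Positions 0 and +3 occupy pockets conserved across the family, so the mutation will probably weaken all these interactions. However, flanking contacts or a second motif could preserve GABARAP binding while the LC3B pull-down turns negative. Full rescue would then be wrongly read as ATG8 independence.

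The opposite error arises from the protein's job. Many kinesin-1 adaptors bind the light chain through short tryptophan or tyrosine motifs flanked by acidic residues in disordered regions, closely resembling LIRs. If the motifs overlap, replacing the aromatic residue could detach the motor too. Neither the sequence nor the kinesin is specified, so this remains only a possibility, but normal centrosomal localisation would not exclude it because recruitment there may not need kinesin.

The aim should proceed with one addition: immunoprecipitate the FLAG-tagged wild type and variant from starved cells, and probe for GABARAP-family proteins and the partner kinesin. If the variant loses ATG8 binding and keeps the motor, the extent of rescue can be interpreted with reasonable confidence. The mutant is more likely than not to behave as intended, but either undetected failure could reverse the classification.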